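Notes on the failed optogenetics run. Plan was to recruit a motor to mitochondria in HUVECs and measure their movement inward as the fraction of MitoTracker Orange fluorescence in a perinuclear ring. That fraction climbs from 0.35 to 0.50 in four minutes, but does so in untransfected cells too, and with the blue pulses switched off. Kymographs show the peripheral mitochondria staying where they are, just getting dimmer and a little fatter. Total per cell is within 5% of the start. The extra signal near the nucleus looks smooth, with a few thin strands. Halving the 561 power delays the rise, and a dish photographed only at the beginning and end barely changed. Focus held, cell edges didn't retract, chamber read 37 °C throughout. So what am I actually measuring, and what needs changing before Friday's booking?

I'm most likely measuring light-driven dye redistribution. Exciting MitoTracker Orange at 561 damages and depolarises the mitochondria, which swell and release unbound dye into other membranes, where it keeps fluorescing. The smooth signal with strands is probably ER, which is densest near the nucleus, so the fraction rises while the total holds. Stationary kymographs exclude transport, and the half-power and two-snapshot results implicate the imaging light.

Before Friday, I need to change these things:

- I'll switch to a targeted protein if I can transfect in time, since it stays put on depolarisation. Mito-mCherry or mito-mScarlet would do, or the tag on my mitochondrial anchor if it has one. GFP is out because exciting it would trigger recruitment.
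- If I need a dye, I'll try MitoTracker Deep Red at about 25 nM for 15 to 20 minutes, or Orange at a similarly low concentration. Either still needs testing for photodamage and leakage.
- I'll take one frame every 10 to 15 seconds at about a quarter of the original power, with 2×2 binning and the laser off between frames. I'll find cells using red-filtered transmitted light.
- I'll measure the distance of segmented mitochondria from the nucleus alongside the intensity fraction, and require inward tracks on kymographs before calling anything transport.
- I'll plot background-subtracted mean intensity within mitochondria beside the whole-cell curve, both relative to frame 1, since a steady total can hide leakage. I'll rethreshold every frame and check that the masks keep dim mitochondria and exclude the haze.

The quickest check is to run untransfected cells through the full new protocol, blue pulses included. The fraction should stay near 0.35 and the two curves should agree, with no fattening or strands. If the fraction rises only with blue, those pulses need trimming too. To confirm the cause, I can image dye-loaded mito-GFP cells at the old settings, where the dye should spread while the GFP stays mitochondrial.

On Friday I'll run that untransfected control first, then transfected cells without blue, then the real experiment. If the controls still drift, I'll fall back on before and after images, which I already know barely disturb the cells. The existing movies can't tell me whether the motor works, so there's no reason to redesign the construct yet.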